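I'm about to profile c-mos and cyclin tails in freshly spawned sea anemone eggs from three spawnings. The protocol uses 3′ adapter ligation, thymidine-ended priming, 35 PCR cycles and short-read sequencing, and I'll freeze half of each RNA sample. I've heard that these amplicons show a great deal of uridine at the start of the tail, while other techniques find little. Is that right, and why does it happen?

Yes. The amplicons show about as much U as A at the first tail position. Ribodepleted RNA-seq shows around tenfold less U, Sanger clones also show less, and direct RNA sequencing shows no enrichment at either end.

The odds favour overcounting at some unidentified point in the amplicon workflow, conceivably through homopolymer miscalls or untrimmed UTR. There remains a smaller chance that other methods undersample real uridine on short-tailed or stage-specific molecules.

Put your frozen halves toward ribodepleted libraries made without adapter-anchored, gene-specific PCR, since revisiting the amplicon reads cannot exclude their bias. Collect a few dozen junction-crossing reads per transcript and confirm the boundary in the genome. Divide U counts by the tails reaching each position, then compare presence, level and location between methods.

You can also spike in a synthetic RNA with the target's UTR end and an all-A tail. Junction U near your sample's level shows that the workflow can account for the signal, but a clean spike doesn't validate it.

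Without independent agreement, report the uridine as an unresolved amplicon finding and propose no mechanism.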